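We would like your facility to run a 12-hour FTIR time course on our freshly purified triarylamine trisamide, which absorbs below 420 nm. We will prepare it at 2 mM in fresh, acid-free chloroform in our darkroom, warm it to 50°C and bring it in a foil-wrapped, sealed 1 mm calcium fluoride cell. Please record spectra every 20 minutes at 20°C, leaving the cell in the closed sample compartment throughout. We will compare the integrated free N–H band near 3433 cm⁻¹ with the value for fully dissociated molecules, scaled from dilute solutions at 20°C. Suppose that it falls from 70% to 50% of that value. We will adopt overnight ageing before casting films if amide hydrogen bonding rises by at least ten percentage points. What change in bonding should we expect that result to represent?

Read directly, the bonded fraction starts at 100 − 70 = 30% and ends at 100 − 50 = 50%. The question is whether anything else could remove free N–H intensity, or whether measuring could itself drive the change.

Light is the most specific concern. Triarylamines in chloroform can photo-oxidise to radical cations, and a small amount can seed stacking. However, your sample is prepared in darkness, carried in foil and kept in a closed compartment. The spectrometer's red reference laser, typically at 633 nm, lies well outside your compound's absorption, and the infrared source emits negligibly below 420 nm. Pre-existing radical cations could absorb red light, but fresh purification and fresh, acid-free solvent leave little reason to expect them, or any protonation.

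Evaporation is prevented by the sealed cell, and both solvent loss and contraction on cooling would put more solute in the beam. Cooling from 50°C does favour association, but that is real hydrogen bonding. A small cell settles thermally within roughly the first sampling interval, so your time course will distinguish cooling from slow ageing. Your reference is also at 20°C, which removes any temperature mismatch in band strength.

Detector saturation is implausible with only 3 × 2 = 6 mM N–H, and 1 mm of chloroform transmits adequately near 3433 cm⁻¹. Bonded N–H absorbs well below that frequency, so the bands should be separable. Free groups at stack ends still count as free, which means that your measure reports bonded amides rather than the fraction of molecules in aggregates. That is the quantity your criterion needs, and slow growth over hours is reasonable for nucleated assembly.

You should read the result as a rise in amide hydrogen bonding from about 30% to 50%, or 50 − 30 = 20 percentage points. I am confident that this would clear your ten-point threshold, so adopt overnight ageing if you see it.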